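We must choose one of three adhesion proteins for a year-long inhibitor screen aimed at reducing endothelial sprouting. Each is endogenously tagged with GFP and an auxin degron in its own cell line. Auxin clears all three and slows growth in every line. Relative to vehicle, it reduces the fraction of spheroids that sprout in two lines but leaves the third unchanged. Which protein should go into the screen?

Ranking these responses as they stand could discard the best target. Let P be sprouting in the untreated parent, V in the tagged line with vehicle, and I with auxin. Your ranking needs the whole loss, which splits as P − I = (P − V) + (V − I). You have measured only the last term. If the GFP fusion already lacks the activity that sprouting demands, the loss moves into the first term. Growth may need less activity and so still respond.

Measure sprouting in the parent and all three lines, with and without auxin, in at least three biological replicates. Confirm that the parent ignores auxin, and keep lines whose tagging cost, 1 − V/P, is near zero.

Rebuild the others with only a linker, a minimal degron and HA. Enrich with a separately expressed drug marker, clone, genotype and check depletion by HA immunoblot. Repeat the parental comparison, since evidence that size is responsible is thin and small tags can also harm. Only then rank the targets by 1 − I/V.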